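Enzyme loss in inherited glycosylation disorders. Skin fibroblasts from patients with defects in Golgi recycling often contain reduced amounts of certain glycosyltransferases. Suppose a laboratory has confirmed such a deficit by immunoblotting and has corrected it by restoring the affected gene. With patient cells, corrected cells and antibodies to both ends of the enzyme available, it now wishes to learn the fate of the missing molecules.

The customary test is to apply bafilomycin A1 overnight and look for lysosomal staining. Its weakness is that the drug also disrupts Golgi acidification and can preserve the enzyme there, apparently by preventing departure. The resulting picture may point away from the true site of degradation.

A sounder test omits bafilomycin and examines lysosomes directly. Patient and corrected cells are each grown with or without E64d, leupeptin and pepstatin A for 24 hours. Lysosomes, previously loaded with dextran-coated magnetite, are captured magnetically and checked for Golgi and endoplasmic reticulum contamination. They are then blotted with the cytosolic-tail antibody, which can detect small remnants that immunostaining misses. Band intensities are divided by that of a lysosomal membrane marker.

Extra enzyme and fragments in patient lysosomes indicate delivery. However, efficient digestion can push the untreated signal below that of corrected cells, making the inhibitor comparison essential. Failure to see an increase remains inconclusive. Because both drug responses vary with cell type, investigators should also stain their own fibroblasts under each treatment.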